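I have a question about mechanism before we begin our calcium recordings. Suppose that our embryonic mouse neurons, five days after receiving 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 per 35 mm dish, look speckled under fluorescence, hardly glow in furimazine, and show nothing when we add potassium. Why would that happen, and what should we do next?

Overexpressed Orange CaMBI 110 forms puncta, extensively by day 5 at your dose, and the affected neurons are dim and unresponsive. The specks might be oligomers joined through the sensor's two copies of dimeric CyOFP1, or sensor gathering at degradation sites. Neither explanation is proven, and the loss of light and response remains unexplained.

You can act without the mechanism. Don't incubate those dishes further. If this sensor is essential, repeat with a day 4 recording, excluding speckled cells beforehand. Otherwise, plate fresh neurons and use BRIC, which stays diffuse, with 100 µM diphenylterazine.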